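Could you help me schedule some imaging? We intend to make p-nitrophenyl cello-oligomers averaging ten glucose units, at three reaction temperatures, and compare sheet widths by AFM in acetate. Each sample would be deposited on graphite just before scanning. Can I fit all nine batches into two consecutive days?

That timetable commits every batch to one surface before you know how the particles respond to it. Surfaces may reshape self-assembled objects, or bind some forms in preference to others.

Graphite could therefore obscure your temperature effect. With chains near six units, it gives soft, round, badly tracked features, while mica gives rigid sheets of deceptively similar height. Whether your longer chains do likewise is unknown.

Put a pilot day first, with one batch on both supports. Prepare the mica the previous afternoon by spreading 60 µL at about 4 mg/mL over 1 cm². Air-dry for 16 hours, rinse, and rehydrate in acetate. Judge the supports by whether edges agree in both scan directions and persist on rescanning. If graphite fails and mica passes, use mica for all nine, with an overnight drying step before each day.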